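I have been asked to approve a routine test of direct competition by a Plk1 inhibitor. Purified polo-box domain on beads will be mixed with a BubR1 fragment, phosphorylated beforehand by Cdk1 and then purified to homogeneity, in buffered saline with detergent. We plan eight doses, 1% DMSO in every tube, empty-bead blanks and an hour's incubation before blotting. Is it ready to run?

Solvent effects come to mind first, but DMSO is matched throughout. More interesting is that I am crediting a blocker's entire effect to one action, which fails when it also alters a linked process supplying the signal. In mitotic cells, BubR1 recovery can fall by a third or more without competition, probably because inhibited Plk1 gives Cdk1 less support. Results vary by lab, so in cells I would check with resistant bait and measure phosphorylated, self-primed PBIP1.

That route needs phosphorylation to change while the compound is present. Our fragment is already phosphorylated, and the tubes contain no kinase, ATP or phosphatase. Every dose therefore meets the same number of docking sites.

I'll approve the plan with BubR1 as written. We will subtract the blanks, divide bound fragment by bait, normalise to vehicle and fit the eight-dose curve.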